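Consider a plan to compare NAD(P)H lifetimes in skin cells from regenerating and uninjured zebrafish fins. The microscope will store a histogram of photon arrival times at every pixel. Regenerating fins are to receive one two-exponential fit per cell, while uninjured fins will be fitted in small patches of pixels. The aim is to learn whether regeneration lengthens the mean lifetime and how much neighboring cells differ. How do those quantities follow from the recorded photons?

Subtracting the two outputs directly could confuse processing with regeneration. Each time bin holds a Poisson count n(t), whose expectation is a₁exp(−t/τ₁) + a₂exp(−t/τ₂) convolved with the instrument response. Fitting is nonlinear, so the fit to a sum need not equal the average of separate fits. In healthy retinal pigment epithelium, whole-cell mean lifetimes come out longer. Regardless of the mechanism, both fin groups need one method and comparable counts.

Poisson counts add, so sum the histograms inside complete cells, minus one-pixel borders, and fit by maximum likelihood with at least 300 photons. Amplitudes and lifetimes can trade off while barely changing the curve, which makes a single cell's components unsteady.

The phasor coordinates g = Σn(t)cos(2πft)/Σn(t) and s = Σn(t)sin(2πft)/Σn(t), at laser repetition frequency f, are simple photon averages and involve no such trade.

Outcomes differ among laboratories, so measure the offset on a few fins and assess repeatability from split recordings. Then process every fin per cell, compare groups by image averages, and compare neighbors by phasors unless their fits also prove repeatable.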